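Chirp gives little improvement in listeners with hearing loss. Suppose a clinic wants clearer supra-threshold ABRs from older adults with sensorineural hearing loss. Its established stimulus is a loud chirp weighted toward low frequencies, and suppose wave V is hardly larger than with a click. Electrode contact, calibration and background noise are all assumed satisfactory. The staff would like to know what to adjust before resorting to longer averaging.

Look at the spectrum first. In young, normal ears at high levels, a pink chirp produces a smaller basal response than its matched click, by up to a third, with no more percentage gain at the apex than a white chirp. Its wave-V benefit is consequently smaller. Impaired ears may behave similarly, so try white and check it in these patients.

Record the existing chirp, a white chirp of equal energy, and a spectrum- and energy-matched click for each, all in the same ears. Real chirp recordings are essential, as shifted click responses conceal any shrinkage.

Collect each response in quiet and in spectrally matched noise highpassed at 2 kHz, at a safe level sufficient to mask the base. Quiet minus masked gives the basal part. To score it, you can align the waveforms, integrate absolute amplitude over 2–9 ms, and take 100 × (chirp − click)/click. Values below zero mark a loss.

Keep the existing chirp if it has no basal deficit and does as well as white against its click in quiet. If it fails either test, move to white.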